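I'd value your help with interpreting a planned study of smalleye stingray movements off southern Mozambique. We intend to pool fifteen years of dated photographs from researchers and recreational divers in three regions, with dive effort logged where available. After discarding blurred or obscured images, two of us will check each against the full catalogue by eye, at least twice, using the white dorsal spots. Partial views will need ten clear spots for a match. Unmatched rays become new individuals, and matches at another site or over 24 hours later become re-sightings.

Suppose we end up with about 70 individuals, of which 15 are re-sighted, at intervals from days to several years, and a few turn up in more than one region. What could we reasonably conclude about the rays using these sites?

The natural reading is that about 70 identifiable rays used these sites, that roughly a fifth were seen again, some after years, and that a few travelled between regions.

What could undo this is spots changing with age, so that old acquaintances enter the catalogue as new animals. That would require most of a pattern to become unrecognisable, since gaining or losing a few spots would hardly defeat two people comparing whole arrangements. Markings in large rays generally persist, and your own matches across several years would be evidence that these do too. Any drift would also lose matches rather than create them, leaving the returns and movements you found intact.

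So the natural reading holds. You could conclude that individuals can be followed photographically for years, that some use this coast repeatedly, and that the regions are linked by movement, which supports managing them together. Report 70 as the number identified rather than a population size, and 21% as the proportion re-sighted with the diving effort available.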